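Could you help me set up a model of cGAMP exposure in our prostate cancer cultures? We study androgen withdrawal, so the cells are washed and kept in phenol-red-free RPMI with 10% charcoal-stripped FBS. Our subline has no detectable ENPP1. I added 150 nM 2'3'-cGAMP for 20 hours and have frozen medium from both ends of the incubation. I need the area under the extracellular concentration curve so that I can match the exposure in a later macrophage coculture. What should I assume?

The serum you chose for hormone withdrawal also changes the cGAMP forecast. Stripped FBS can be missing the hydrolase activity of regular FBS, although one would expect charcoal to spare an enzyme. Since your subline offers no ENPP1, start with an almost flat curve. Exposure is then about 150 nM × 20 hours, or 3,000 nM·h. A rapid decay constant taken from regular serum could understate it severalfold.

First, thaw both samples and dilute them equally, expecting around 100 ng/mL in each. If the readings are close, multiply their mean molar concentration by 20 hours to refine the area.

Second, leave cGAMP overnight in your medium alone and measure the proportion remaining. The reported stability concerns one supplier's product and gives no exact half-life, so your bottle needs its own check.

Third, measure a separate time course for the coculture, because macrophages can bring their own ENPP1. If levels fall there, see whether an ENPP1 inhibitor given half an hour beforehand restores them, and integrate the measured curve before matching doses.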